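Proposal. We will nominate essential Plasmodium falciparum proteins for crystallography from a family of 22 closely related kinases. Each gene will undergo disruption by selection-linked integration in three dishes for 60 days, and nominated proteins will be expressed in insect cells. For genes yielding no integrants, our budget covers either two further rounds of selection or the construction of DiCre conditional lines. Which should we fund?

Review. Your shortlist will consist of whatever the method fails to find, in a set where real hits may be scarce. Under those conditions, incidental misses among the unremarkable majority can make up most of the list. Neuroscientists overcount lost synaptic terminals for a comparable reason: in daily images of developing cortex, a spot that has only shifted looks like one that has been eliminated.

Here the incidental miss is a dispensable kinase whose construct won't integrate. Further rounds remove bad luck, but reproduce any defect of the construct or locus. Even nine selections followed for 60 days leave roughly one dispensable gene in six undisrupted, though the evidence for that figure is narrow. If your kinases are largely redundant, three or four false nominations could outnumber the true ones and absorb most of the structural work.

Fund the conditional lines, and describe refractory genes as undetermined in the meantime. Drop any with a verified viable knockout elsewhere. For the others, excise the catalytic region, confirm this by PCR and by protein loss where detectable, and follow treated and mock cultures for about four cycles. Nominate only those whose inactivation stops proliferation.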